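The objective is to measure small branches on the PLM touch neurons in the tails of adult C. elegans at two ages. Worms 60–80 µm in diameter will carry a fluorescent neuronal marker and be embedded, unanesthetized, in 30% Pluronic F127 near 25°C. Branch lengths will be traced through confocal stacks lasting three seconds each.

Adults remain able to crawl in solidified F127, which breaks the slice alignment that tracing requires. Five-second mid-body movement is around 100 µm without compression and 25 µm at a 40 µm gap. Our mounts will combine gel with 30 µm bead spacers, pressed to a single layer, bringing mid-body and tail movement to 1–2 µm despite a swinging nose. Outcomes are not uniform across labs, so preliminary time-lapses, compressed and uncompressed, will test movement per stack against the shortest branch of interest. Both age groups will be imaged flattened, in brief sessions.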